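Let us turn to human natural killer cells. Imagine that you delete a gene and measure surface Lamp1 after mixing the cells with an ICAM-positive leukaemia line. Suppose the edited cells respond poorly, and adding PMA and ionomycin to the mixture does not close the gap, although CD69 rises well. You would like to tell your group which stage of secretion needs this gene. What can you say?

Notice that CD69 is your only evidence that the stimulation sufficed. In cultured mouse cytotoxic T cells, PMA and A23187 raise CD69 strongly, yet robust degranulation against ICAM-bearing targets still takes antigen and LFA-1 binding. If your NK cells similarly depend on contact, poor adhesion would masquerade as a secretion defect. Findings vary across laboratories, so give unedited cells the drugs with and without targets. Should the drugs alone yield nearly maximal Lamp1, investigate the granules. Should targets add much more, compare conjugate formation in edited and unedited cells before naming a stage.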